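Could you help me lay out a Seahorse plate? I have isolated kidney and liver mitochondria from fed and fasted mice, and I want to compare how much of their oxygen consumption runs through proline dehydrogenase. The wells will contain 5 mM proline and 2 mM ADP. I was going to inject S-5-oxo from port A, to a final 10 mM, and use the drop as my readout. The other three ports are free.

Make tetrahydro-2-furoic acid (THFA) your main injection. Your planned dose of S-5-oxo inhibits mouse liver mitochondria but has almost no effect on kidney respiration, so you could mistake a difference in drug response for a difference in metabolism. THFA acts on both organs.

1. Keep proline identical across wells, because it competes with the inhibitor. Omit glutamate and malate, which obscure its contribution, and succinate, which acts synergistically with it.
2. Load ports A to C with neutralized THFA to reach cumulative concentrations of 2, 5 and 10 mM. Give every tissue and feeding group its own vehicle wells.
3. Put S-5-oxo in separate wells if you still want it, with liver as its positive control.
4. Save mitochondria from each organ, permeabilize them, and measure enzyme activity with both inhibitors at matched doses. This check matters because the tissue pattern is documented by only one laboratory.

Read a graded fall with THFA, backed by enzyme inhibition, as dependence on proline dehydrogenase. Flat S-5-oxo traces in the kidney wells would not overturn that reading.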